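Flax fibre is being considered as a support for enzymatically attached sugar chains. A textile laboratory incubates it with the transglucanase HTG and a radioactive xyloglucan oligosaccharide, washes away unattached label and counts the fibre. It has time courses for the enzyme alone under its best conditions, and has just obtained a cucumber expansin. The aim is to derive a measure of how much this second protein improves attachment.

Measure rates with and without expansin at several pH values spanning HTG's optimum, such as 4.5, 5.5, 6.0 and 6.8, each at least in triplicate. The reason follows from the counts.

During linear incorporation, counts are C = B + vt, where B is the inactivated-enzyme blank and t is time. Thus v = (C − B)/t. Write the unaided rate as v₀(pH) and the aided rate as v₁(pH) = v₀(pH) × E(pH).

Working at the optimum maximises v₀ but places no constraint on the enhancement E. Indeed, for HTG with the bacterial expansin EXLX1, E is close to one at the optimum of 5.5 and highest near 4.5. A single measurement can therefore miss the effect entirely.

Calculate E = v₁/v₀ at every pH. Also calculate v₁ − v₀ = v₀(E − 1), which shows that a large E can mean little extra product when v₀ is small.

The sparse EXLX1 evidence cannot predict cucumber expansin on flax. Locate its peak directly, verifying each pH in scaled-up mock mixtures.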